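When *Nocardia cholesterolicum* is prepared for electroporation, cells washed at room temperature give many more transformants than ice-cold preparations, which give very few. The usual rule of keeping everything on ice can therefore mislead, because a step that looks like careful technique may be costing you colonies, even if it comes from a published protocol.

In practical experience, the cells also clump less at room temperature. The idea that clumping lowers the yield is an untested explanation. Temperature could instead act directly on the cell envelope, changing DNA uptake or survival of the pulse. Judge a preparation by the transformants it gives, however smooth the suspension looks.

For this species, room-temperature washing is the recommended starting point. It has not been compared side by side with cold washing, so other differences in preparation may contribute to the gain. Grow 100 mL in brain heart infusion with 1% glycine and 0.25% Tween 80 to an OD600 of about 1.2. Harvest at 2,400 × g and 15 °C for 10 minutes. Wash three times in room-temperature deionized water and once in room-temperature 10% glycerol. Resuspend in 0.75 mL of 10% glycerol, place on ice, and use immediately. Expect tens of colonies rather than thousands, even with several micrograms of plasmid.

If another strain transforms poorly after cold washes, clumpy or not, split one culture equally between cold and room-temperature washes. Match final volumes, because clumps distort optical density. Keep final chilling, DNA, pulse and recovery identical, and include no-DNA controls. Count colonies, confirm several by PCR, and repeat with independent cultures. Switch only if room temperature consistently wins. If both yields stay poor, temperature is not ruled out, so check the DNA, growth stage, pulse and selection. This comparison can show that temperature matters, but not why.

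The higher yield is known for freshly prepared cells of strain NRRL 5767, so do not assume that it carries over to other strains or frozen cells. Keep a cold protocol that already gives enough transformants, even with some clumping. Keep it too when a similarly sized control plasmid transforms well, because that points to your construct or its DNA quality. Standard heat-shock transformation of *E. coli* still needs its ice steps.

Start with room-temperature washes for *N. cholesterolicum*. For other strains that transform poorly, compare both temperatures and choose the one that gives more confirmed transformants.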